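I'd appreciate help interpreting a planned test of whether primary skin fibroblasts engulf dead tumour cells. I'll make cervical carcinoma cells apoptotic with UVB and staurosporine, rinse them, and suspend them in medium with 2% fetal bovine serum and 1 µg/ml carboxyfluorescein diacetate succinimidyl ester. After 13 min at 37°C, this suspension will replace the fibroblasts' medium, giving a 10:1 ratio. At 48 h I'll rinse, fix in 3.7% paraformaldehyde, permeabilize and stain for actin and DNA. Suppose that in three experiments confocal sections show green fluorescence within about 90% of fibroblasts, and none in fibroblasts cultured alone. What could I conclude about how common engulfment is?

I notice that the tumour cells are rinsed before labelling, but not afterwards, so the fibroblasts receive the whole staining solution. At 1 µg/ml, the dye is about 1.8 µM, or roughly 10^15 molecules per ml. With perhaps 10^5 fibroblasts per ml, that is 10^10 molecules each, whereas roughly 10^5 to 10^6 bound molecules could make a cell visibly green.

Could the dye run out in 13 minutes? Serum esterases, amines in the medium and hydrolysis all consume it, with a combined half-life that I would roughly put at minutes to tens of minutes. A ten-minute half-life leaves about 40%, and even a two-minute half-life leaves 1%, around 20 nM, which can still label cells. The tumour cells occupy only a few tenths of a percent of the volume at 10^6 per ml, and are unlikely to exhaust it. Two percent serum is not a dependable quench.

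Surviving dye enters healthy fibroblasts within minutes, is cleaved by their esterases and attaches covalently to proteins, whereas engulfment takes hours. The label will survive the one or two divisions likely in 48 hours, as well as fixation and permeabilization. Later leakage from dying cells should matter much less, because that material is mostly unreactive and poorly permeant. Confocal sections cannot exclude direct staining, which is also intracellular, and fibroblasts cultured alone never meet the dye.

I could therefore conclude nothing reliable about how common engulfment is. The 90% most likely reflects direct labelling, probably diffuse across cytoplasm and nucleus, with any real uptake superimposed. I would label the tumour cells, preferably before inducing apoptosis, quench with serum-rich medium and wash several times. I would then give control fibroblasts cell-free supernatant from the final suspension, and count only discrete green bodies, ideally containing DNA, enclosed within fibroblasts in z-stacks.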